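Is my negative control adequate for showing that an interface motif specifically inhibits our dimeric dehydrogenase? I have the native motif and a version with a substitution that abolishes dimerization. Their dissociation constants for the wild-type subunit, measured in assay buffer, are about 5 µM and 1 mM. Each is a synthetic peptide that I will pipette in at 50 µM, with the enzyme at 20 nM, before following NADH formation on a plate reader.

Your point mutant is a reasonable control. Such mutants become risky when they are fused to the protein they bind. A tether can hold a weakened motif at millimolar effective concentration beside an intact site, allowing it to inhibit fully, and a more strongly dimerizing form may hold it tighter still. A scrambled tail is the safer choice in that design.

Your peptides are separate molecules, so the site sees only the concentration you add. Ignoring competition from other subunits, occupancy is C/(C + K), with C the peptide concentration and K its dissociation constant. At 50 µM, that gives about 90% for the native peptide and 5% for the mutant. Competition from dimerization can lower both figures.

Go ahead with replicate wells containing vehicle, native peptide or mutant peptide. Match the enzyme concentration, solvent and preincubation time, include blanks without enzyme, and compare initial rates. If the native peptide slows NADH formation while the mutant stays near vehicle, you can read that as sequence-specific inhibition without ordering another control.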